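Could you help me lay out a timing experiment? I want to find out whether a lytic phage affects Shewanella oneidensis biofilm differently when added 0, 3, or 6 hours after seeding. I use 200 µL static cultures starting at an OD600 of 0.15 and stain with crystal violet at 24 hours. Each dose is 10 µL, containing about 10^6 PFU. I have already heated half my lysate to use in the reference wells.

Keep the heated lysate as a treatment, and make plain medium your reference. Stock that can no longer infect may still promote biofilm. Dividing by it would then shrink any stimulation by live phage, or even turn it into apparent inhibition.

1. At each addition time, give separate wells 10 µL of live lysate (P), identically diluted heated lysate (H), or medium (U).
2. At 24 hours, read OD600, stain, and subtract the blanks.
3. Within each independent run, use that addition time's means to calculate 100 × (P − U) / U and 100 × (H − U) / U. Plot both against addition time.
4. Inspect H/U at all three times. Laboratories do not agree on how heated stock behaves, and the two references are interchangeable in your system only where this ratio is close to one.

If early addition increases staining, do not assume infection failed. Attached biomass can rise while planktonic cells decline, so consult the OD600 readings and look for dead cells and extracellular DNA by microscopy.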